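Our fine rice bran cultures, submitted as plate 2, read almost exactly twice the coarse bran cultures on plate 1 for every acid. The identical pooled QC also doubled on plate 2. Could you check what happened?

This is almost certainly a preparation or calculation difference between the plates, because an identical QC cannot double through anything the bran did. I can't confirm which without the raw peak areas and worksheets, but these are the causes I'd check, likeliest first.

1. A dilution factor differs. A twofold correction may have been applied twice on plate 2 or omitted on plate 1. Raw QC areas will be similar on both plates, and you only need to correct the entry and reprocess.

2. Plate 2 received half as much internal standard, if one was used. The acid peaks will be similar, but the internal standard peak will be halved in the samples and QC relative to the calibrators. Recalculate with the amount actually added if it is documented, or prepare the plate again.

3. The calibration differs. Standards made at half strength, or entered at twice their true concentration, would double every result. QC areas will match, but the plate 2 slope will be about half that of plate 1. Correct the entries or run fresh standards.

4. A dilution was skipped on plate 2. The acid peaks themselves will be doubled while the standards look normal. Use the true dilution, provided the peaks are within the calibrated range. A doubled injection volume looks similar, but an internal standard would cancel it.

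The quickest check is to put the two QC injections side by side and compare acid areas, internal standard areas, calibration slopes and multipliers. Compare the QC with earlier runs too, since plate 1 could be the one that is wrong.

If the records don't settle it, rerun retained aliquots from both brans together with fresh standards and the QC. Don't simply halve plate 2, although it looks as though the brans will be similar once corrected. Next time, spread both treatments across the plates so that a plate error can't pass for a bran effect.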